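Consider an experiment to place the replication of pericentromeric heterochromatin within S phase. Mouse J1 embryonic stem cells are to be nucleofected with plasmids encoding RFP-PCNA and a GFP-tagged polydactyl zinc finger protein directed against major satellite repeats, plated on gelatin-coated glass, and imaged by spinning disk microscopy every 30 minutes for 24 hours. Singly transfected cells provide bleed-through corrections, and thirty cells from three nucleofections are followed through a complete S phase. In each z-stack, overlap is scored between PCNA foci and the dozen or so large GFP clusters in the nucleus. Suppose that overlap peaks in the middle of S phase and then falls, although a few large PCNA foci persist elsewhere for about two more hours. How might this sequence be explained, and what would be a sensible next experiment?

PCNA foci mark active replication, so my first reading is that the satellites finish while some other large domain is still being copied. Before settling on that, I want to consider what the labels and handling might add.

The zinc finger could loosen satellite chromatin, or be displaced by replication so that late satellite foci appear to lie elsewhere. But it has no chromatin-modifying domain and should rebind quickly behind forks. Whole clusters would have to stay dark for two hours, which is unlikely and would be visible in the GFP movies.

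Nucleofection, extra PCNA and repeated illumination could together cause damage, making the last foci repair sites. I would then expect variable foci, worse in brighter or longer-imaged cells, and frequent arrest. A reproducible two-hour stage in cells completing S phase fits poorly. Gelatin offers no obvious way to reorder replication, although cells on it form rounded, mobile colonies that could blur overlap between channels. That would need shifts of roughly a micrometre, confined to late S, so I discount it too.

What, then, is large, late and lacking in major satellite? J1 is a male line, and the mouse Y chromosome is roughly 90 megabases of mostly repetitive sequence without the usual major satellite block. It could produce a conspicuous group of late foci that the zinc finger would miss. A single Y should occupy one territory, so widely scattered foci would require other late domains as well.

I read the sequence as real mid-S replication of pericentromeric heterochromatin, followed by other heterochromatin, with the Y my leading candidate for the final foci. Next I would give untransfected J1 cells a short EdU pulse and combine its detection with FISH for the Y and major satellites. I expect satellite labelling in mid S and Y labelling at the end, with that terminal structure absent from a female line.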